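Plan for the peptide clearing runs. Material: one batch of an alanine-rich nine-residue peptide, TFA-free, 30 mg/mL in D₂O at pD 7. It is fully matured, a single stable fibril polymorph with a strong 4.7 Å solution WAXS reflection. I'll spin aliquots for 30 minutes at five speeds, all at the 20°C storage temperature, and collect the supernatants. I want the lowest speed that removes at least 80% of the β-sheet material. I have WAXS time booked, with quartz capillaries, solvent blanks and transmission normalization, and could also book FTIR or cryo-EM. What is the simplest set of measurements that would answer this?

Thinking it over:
What I need is the fraction of β-sheet left in each supernatant, so the question is whether the 4.7 Å peak area tracks that amount. Spinning removes long fibrils first and leaves shorter ones. However, the reflection comes from strand stacking over nanometres, and even a fragment too short to pellet contains many repeats. Modest broadening would change the height much more than the area, so I can integrate it.

Could some β-sheet be invisible to diffraction? Small oligomers or a second, poorly ordered form might stay in solution and make clearing look better than it is. That would argue for FTIR in a young or mixed preparation, but mine is fully matured and has one stable polymorph. Spinning at the storage temperature also leaves the dissolved peptide at its existing equilibrium concentration, so I have little reason to expect dissolution or fresh assembly.

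Sensitivity seems adequate too. My cutoff is a fifth of a strong signal, equivalent to as much as 6 mg/mL of fibrils. The D₂O and quartz backgrounds are covered by blanks and transmission normalization, and a local baseline will separate the narrow reflection from the diffuse scattering of free peptide. Absorption barely changes over this concentration range.

Orientation is the one thing I can't dismiss on paper. Loading concentrated fibrils into a capillary can align them, and the unspun sample may align more than the supernatants, distorting the ratio. The detector images will show this as arcs at no extra cost, so I'll look at them as I go and reload gently if any appear.

I'll use WAXS alone, measuring the well-mixed unspun material and all five supernatants in matched capillaries against the solvent blank. I'll divide each integrated peak area by the unspun value and take the lowest speed giving 0.20 or less. I'm confident that will choose correctly among five speeds, and neither FTIR nor cryo-EM is likely to change the choice, so I won't book them.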